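**Class handout: internal controls**

If the ultraviolet-exposed face of a mouse ear held three times as much deep melanin as the shaded face, it would be easy to announce a tripling. Yet the shaded face loses pigment during such treatment, and nobody knows why. A 50% gain beside a 50% loss would give that same figure.

Being in the same piece of tissue does not make a control constant.

**Exercise**

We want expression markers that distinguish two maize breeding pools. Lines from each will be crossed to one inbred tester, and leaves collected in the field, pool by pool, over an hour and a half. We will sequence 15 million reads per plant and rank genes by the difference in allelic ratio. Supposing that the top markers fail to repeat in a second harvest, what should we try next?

**Solution**

Before buying more reads, examine the internal control. The tester allele shares a cell with its partner, as the two faces share an ear, and it too may go its own way. The exposure here is whatever changes as the collectors advance. Alleles probably differ in their responses to light, temperature or time of day, so the later pool acquires higher ratios at some genes and lower ones at others. Such markers could disappear with another day's route or weather, and deeper sequencing would only measure the error more precisely.

Sampling conditions survive in allelic ratios, and over 90 minutes order can affect more genes than population does. Treat both pool-by-pool harvests as confounded, since adjustment cannot reliably separate groups that never overlap in time. Plant the pools in adjacent pairs in randomised blocks, and resample alternately, recording order, team and position. Fit pool, block, team and a cubic of order within each team, then rank markers by the adjusted pool effect.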